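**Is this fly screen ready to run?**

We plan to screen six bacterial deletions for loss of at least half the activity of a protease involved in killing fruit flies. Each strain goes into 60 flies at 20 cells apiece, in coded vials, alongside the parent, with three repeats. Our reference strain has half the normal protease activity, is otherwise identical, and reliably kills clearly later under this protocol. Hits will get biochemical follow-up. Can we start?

**Best answer**

People will ask about scoring bias, but your coded vials take care of that.

You are reading an activity through a remote consequence at one input level. That fails if a fraction of the activity already produces the whole effect. With highly lethal bacteria, a few dozen cells can make an impaired mutant look normal, probably because it still swamps the fly's defences. A severely attenuated control wouldn't exclude this, and you would ordinarily retest just below the fully lethal dose.

Such masking, though, needs the readout to be flat across the losses that you care about. Your reference has exactly the smallest loss that you want to find, and survival clearly responds under these conditions. There is no plateau in that range, so run the screen at 20 cells as written.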